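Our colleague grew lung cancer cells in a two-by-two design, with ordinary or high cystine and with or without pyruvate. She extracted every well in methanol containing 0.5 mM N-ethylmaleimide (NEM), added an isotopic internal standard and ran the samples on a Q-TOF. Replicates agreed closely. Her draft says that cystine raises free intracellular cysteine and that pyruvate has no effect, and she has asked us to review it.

Capping with NEM is the usual way to protect thiols, but it also draws cysteine out of its reversible adduct with pyruvate. Her peak counts both pools, so it cannot exclude even substantial sequestration.

She should repeat the harvest in plain 80% methanol and measure 1DC and 3GC, cysteine's irreversible conjugates with triose phosphates. At matched cell volume, she should compare their ratios to labelled standards with and without pyruvate. These surrogates have had limited testing, so she should verify that high cystine raises them and that pyruvate leaves triose phosphates and conjugate export unchanged.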